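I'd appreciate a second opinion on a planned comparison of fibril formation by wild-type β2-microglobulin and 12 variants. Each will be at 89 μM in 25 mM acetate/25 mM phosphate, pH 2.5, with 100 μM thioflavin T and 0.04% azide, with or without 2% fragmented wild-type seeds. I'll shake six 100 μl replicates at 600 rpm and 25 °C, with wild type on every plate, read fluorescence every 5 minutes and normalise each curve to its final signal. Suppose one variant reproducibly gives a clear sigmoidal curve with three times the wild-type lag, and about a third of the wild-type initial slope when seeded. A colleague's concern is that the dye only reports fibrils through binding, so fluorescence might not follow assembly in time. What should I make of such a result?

Let's put the two clocks side by side. Thioflavin T typically binds existing fibrils within seconds to a minute or so. We read every five minutes, and unseeded assembly under these conditions generally takes hours. To triple a lag of even three hours, binding would need to trail assembly by six hours, hundreds of times longer than expected. The seeded reaction also shows a slowdown, where growth initially occurs on wild-type fibrils.

Could the dye run out? We have 100 μM dye against 89 μM protein, and fibrils generally bind well under one dye per subunit. At a rough one site per ten subunits, we consume at most 9 μM. Binding is weaker at pH 2.5, where dye and protein are both positive, but nearly constant free dye keeps the signal roughly proportional to fibril mass. Depletion would also affect the top of the curve first, far from the lag and initial slope.

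What if the variant's fibrils are dimmer? A constant brightness difference cancels when we normalise to a true plateau. The seeds contribute only about 1.8 μM protein, so they add little background. Lower final conversion would inflate the normalised slope, so it would not explain a slower one. Measuring soluble protein at the end would refine the rate ratio.

We should read this as a variant that really assembles more slowly under these conditions, and elongates wild-type seeds at roughly a third of the wild-type rate. Slower elongation also lengthens the lag, so we cannot infer a separate nucleation defect, but dye binding is no good reason to doubt the result.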